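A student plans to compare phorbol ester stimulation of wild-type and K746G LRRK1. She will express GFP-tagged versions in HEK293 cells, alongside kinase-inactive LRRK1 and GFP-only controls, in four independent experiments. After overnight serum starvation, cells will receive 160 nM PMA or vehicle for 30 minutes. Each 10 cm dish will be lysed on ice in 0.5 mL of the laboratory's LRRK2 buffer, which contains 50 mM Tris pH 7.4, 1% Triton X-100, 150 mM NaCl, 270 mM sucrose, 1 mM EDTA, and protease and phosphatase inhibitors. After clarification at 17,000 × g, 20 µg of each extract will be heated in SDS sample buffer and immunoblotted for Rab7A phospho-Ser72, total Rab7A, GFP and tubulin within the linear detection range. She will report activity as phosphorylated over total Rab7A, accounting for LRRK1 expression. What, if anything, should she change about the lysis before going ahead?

Clarification divides each lysate into a supernatant that is blotted and a pellet that is thrown away, so we need to know where Rab7A goes. Some Rab7A is cytosolic and bound to GDI, while some is anchored to late endosomes and lysosomes by its prenyl groups. The phosphorylated form is expected to be enriched on membranes. A detergent-free buffer could therefore lose the very molecules she wants, and dividing by total Rab7A would not repair the loss. Here, however, 1% Triton with 150 mM salt should dissolve those membranes well, putting both pools into the extract.

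The same question applies to the kinase. PMA activates protein kinase C at membranes, and LRRK1 might be recruited there too, but ordinary membrane association does not make a protein resistant to Triton. Some overexpressed protein might aggregate and pellet, although nothing given suggests that K746G would do so selectively. Moreover, her readout is phosphate placed on Rab7A while the cells were alive, so LRRK1 need not remain active after extraction.

Could that phosphate change in the tube? EDTA binds the magnesium that kinases need, while the inhibitors and the cold restrain phosphatases. Removing magnesium can also loosen the nucleotide bound to a Rab, which would matter in an effector pulldown. It should not matter for a covalent modification detected after heating in SDS. Nothing in this chemistry is specific to LRRK2, despite the buffer's name.

Finally, each dish will probably contain untransfected cells, which contribute Rab7A and any endogenous response to PMA. No lysis buffer would remove that background, and the GFP-only and kinase-inactive dishes already show its size. Vehicle controls separate a higher basal activity of the mutant from a stronger response to stimulation, and linear detection keeps the ratios meaningful.

We can be quite confident that this buffer will recover the relevant Rab7A and preserve its phosphorylation. She should go ahead with the lysis unchanged.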